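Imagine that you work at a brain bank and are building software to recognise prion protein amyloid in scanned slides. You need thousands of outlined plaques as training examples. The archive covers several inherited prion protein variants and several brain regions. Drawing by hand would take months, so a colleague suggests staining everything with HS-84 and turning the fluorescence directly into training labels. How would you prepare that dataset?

Your software will inherit every blind spot of the stain. HS-84 shows A117V neocortical plaques well. Give it F198S cerebellum, though, and you may get a bright ring around a black centre. That centre is the prion amyloid, and the ring is probably amyloid-β. You would be teaching the computer to treat the target as background. Swapping to pFTAA will not rescue you, and neither will choosing tissue without tau.

So test each combination of variant and region first. Take adjacent sections for HS-84, thioflavin S, a mid-region prion protein antibody and an amyloid-β antibody. Spare the dye slides formic acid retrieval, and add a known positive slide. With the HS-84 image hidden, outline the cores that thioflavin and the prion antibody agree on. Exclude amyloid-β rims, checking every donor for them.

Now reveal HS-84. Where it fills your outlines without adding rims, let it generate labels. Elsewhere, use the corrected thioflavin masks. Our knowledge here comes from very few brains, which is why your own pilot must decide.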